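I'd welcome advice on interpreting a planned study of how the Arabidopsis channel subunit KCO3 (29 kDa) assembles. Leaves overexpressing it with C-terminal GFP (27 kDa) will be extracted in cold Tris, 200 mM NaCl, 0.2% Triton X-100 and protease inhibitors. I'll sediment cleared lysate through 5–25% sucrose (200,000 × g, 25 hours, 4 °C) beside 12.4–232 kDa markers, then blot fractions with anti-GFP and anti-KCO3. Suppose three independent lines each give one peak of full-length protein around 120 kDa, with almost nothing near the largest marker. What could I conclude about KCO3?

Each fusion weighs 56 kDa, so a dimer would be 112 kDa and a tetramer 224 kDa. Their rough sedimentation coefficients of 6 S and 10 S would carry them about 3 and 5 cm through cold sucrose in 25 hours. In a typical 9 cm tube, they should separate without pelleting.

Detergent could distort the calibration, because the soluble markers carry little of it. However, Triton is nearly neutrally buoyant in sucrose: roughly 60–90 kDa of bound detergent adds only the buoyant equivalent of 10–20 kDa of protein, while also adding drag. A monomer is therefore unlikely to reach the 120 kDa position. A tetramer would need to be slowed by about a third despite that added mass, which is possible for an extended particle but less likely than a dimer. Triton at 0.2% is about 3 mM, over ten times its critical micelle concentration, and should also be present in the gradient to maintain solubility.

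GFP could also obstruct assembly, being nearly as heavy as KCO3. Yet it is a compact barrel of roughly 3 by 4 nm on a cytosolic tail, outside the membrane where the pore helices pack, and tetrameric channels commonly accommodate four such tags. Interference would have to abolish nearly all tetramers while sparing dimers. A simpler explanation is that KCO3 retains the dimeric assembly of its close relatives, the tandem-pore TPK channels.

The result would support KCO3-GFP forming a stable complex, most likely a homodimer, with little tetramer surviving extraction. Full-length detection by both antibodies excludes a cleaved fusion as the source of the peak, and untagged KCO3 probably assembles similarly. Since each subunit has one pore domain, a dimer would supply only two of the four needed for a conventional potassium channel, although the gradient itself does not measure conduction or identify partners.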